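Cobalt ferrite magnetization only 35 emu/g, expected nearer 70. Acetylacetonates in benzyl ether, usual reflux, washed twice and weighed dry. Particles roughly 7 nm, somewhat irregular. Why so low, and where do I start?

My first suspect is the mass you divided by. After two washes, the dry powder can still hold plenty of surfactant and benzyl ether residue. Start with TGA on 5 to 10 mg, heating to 600 °C in air at 10 °C per minute, and recalculate per gram of residue. A bound oleate layer accounts for roughly 15 to 20% at this size, and free organics add to that. A 40% loss would bring your value to 58 emu/g, which is respectable, since 70 is optimistic for 7 nm. If the loss is much above 25%, wash two or three more times from hexane with ethanol and dry under vacuum.

Next, check whether the loop is still climbing at maximum field. Cobalt ferrite is hard to saturate, especially when cold, and 1 to 2 T can underestimate it. Measure to 5 T or more, with the powder immobilized and the holder background subtracted.

If the corrected value stays below about 50 emu/g, suspect poor crystallinity and surface spin disorder, which would fit the irregular shapes. An XRD crystallite size well below the TEM size supports this. Try holding at 200 °C for two hours, then refluxing for one to two hours under nitrogen. Check that the liquid actually reaches 290 to 298 °C, because volatile byproducts and aged benzyl ether lower the reflux temperature. Use fresh solvent, degas at about 100 °C for 30 minutes, and let the volatiles escape before full reflux.

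The remaining candidate is composition. ICP or EDS should give an iron to cobalt ratio near two, and XRD should show only spinel. Cobalt-rich material is less magnetic, so adjust the feed if necessary, allowing for any water in the cobalt precursor. ICP on a weighed portion also gives the ferrite mass if you have no TGA.

If you really need 70 emu/g, seeded growth to 10 to 15 nm is the most practical route.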